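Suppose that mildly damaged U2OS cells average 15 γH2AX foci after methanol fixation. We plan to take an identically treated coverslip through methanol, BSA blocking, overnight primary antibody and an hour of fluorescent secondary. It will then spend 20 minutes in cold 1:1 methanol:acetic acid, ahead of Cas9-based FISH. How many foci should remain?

The prediction concerns a label facing conditions that damage its specimen. Labels and specimens need not perish together, because detection requires so little. Spiders stored for years in strong ethanol can yield usable RNA fragments, probably protected by dehydration.

Here the acid extracts histones, but we detect antibodies already attached. Equating the two would predict almost nothing and needlessly rule out mild doses.

Expect roughly 15. Acid before the antibodies would leave nearly none, but finished staining can survive without crosslinking, perhaps through precipitation. Contrast and measured colocalization may still decrease. Published experience is mixed, so count about 50 cells on this coverslip and on a methanol-only partner in each replicate. Repeat the comparison after FISH, using thresholds set on fully processed cells.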